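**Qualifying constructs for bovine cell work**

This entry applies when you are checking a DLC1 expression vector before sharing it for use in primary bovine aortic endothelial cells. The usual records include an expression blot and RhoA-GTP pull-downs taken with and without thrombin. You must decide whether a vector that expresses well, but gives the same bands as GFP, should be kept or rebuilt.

Pull-down bands come from pooled cell contents, so inhibition confined to the basal membrane can go unseen.

1. Coexpress dT-2xrGBD, because it relocates to endogenous active Rho.
2. Record thrombin addition by total internal reflection fluorescence (TIRF) microscopy, which isolates basal recruitment.
3. Divide background-subtracted footprint intensity by its prestimulus mean, since sensor expression varies.
4. Confirm that GFP and GAP-dead controls rise at around 2 minutes, because bovine cells need their own validation.
5. Keep the vector if its trace stays flat, since this indicates inhibition despite unchanged bands.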